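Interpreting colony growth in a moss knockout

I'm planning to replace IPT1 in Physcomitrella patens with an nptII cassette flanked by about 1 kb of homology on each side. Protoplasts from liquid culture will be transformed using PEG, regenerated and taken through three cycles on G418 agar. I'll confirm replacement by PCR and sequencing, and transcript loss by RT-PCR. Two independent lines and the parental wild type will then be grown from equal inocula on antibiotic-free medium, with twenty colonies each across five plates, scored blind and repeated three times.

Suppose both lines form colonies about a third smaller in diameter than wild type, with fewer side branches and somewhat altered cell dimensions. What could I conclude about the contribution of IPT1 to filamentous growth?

Colony diameter mostly reflects how quickly the outer filaments extend, including how readily they become fast-growing caulonemata. Branching and cell dimensions respond to many of the same influences, so your three observations could share one cause. If IPT1 made no contribution, you would expect the lines to resemble wild type, unless transformation had changed something else in both.

One candidate is ploidy. PEG can fuse protoplasts, and the resulting diploids can differ in growth and cell size while still giving correct junction sequences. To explain your result, however, this would have to have happened in both independent lines. If roughly one or two transformants in ten are polyploid, the chance of picking two is a few percent at most. Fusion also brings in a second genome, whose IPT1 would have to be lost too for the transcript to disappear. Your RT-PCR therefore excludes the simplest version, a targeted genome fused with an intact one. A fully null diploid remains possible, and flow cytometry would settle that cheaply, but two are unlikely.

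Another candidate is the history of the lines, since wild type has not been through regeneration and G418. Lingering stress should fade as fresh tissue grows without antibiotic, and is unlikely to cost a third of the diameter across three experiments. Stray cassette insertions or culture-induced mutations would differ between lines and should rarely produce matching phenotypes.

You could reasonably conclude that IPT1 is needed for normal protonemal expansion and branching under these conditions and influences cell dimensions, although filamentous growth continues without it. Complementation would strengthen that attribution. The result would not identify the mechanism, because losing this tRNA isopentenyltransferase could affect translation as well as cytokinin pools, so I would stop short of calling it cytokinin deficiency.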